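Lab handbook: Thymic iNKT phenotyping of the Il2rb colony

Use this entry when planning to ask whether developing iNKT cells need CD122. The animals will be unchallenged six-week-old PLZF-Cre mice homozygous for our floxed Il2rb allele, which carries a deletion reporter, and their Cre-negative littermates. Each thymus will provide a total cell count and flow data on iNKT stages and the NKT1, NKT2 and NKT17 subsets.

1. Expect normal numbers, stages and subsets. Germline loss severely depletes iNKT cells, but this driver deletes late and incompletely.
2. Stain CD122 at stages 0 to 3 in both genotypes, with a background control. This is the essential step, because Cre expression does not tell you when protein disappears.
3. Record the reporter-marked fraction at each stage, since pooling hides the timing. Deletion is rare at stage 0 and then rises without reaching every mature cell.
4. Wherever controls express CD122, calculate the remainder from intensities as (deleted − background) / (Cre-negative cells of that stage − background). Even deleted mature cells keep some receptor.
5. Compare deleted and undeleted cells within each mouse, where they share an environment. Expect lower CD122 and Bcl-2 in deleted mature cells, with matching stage distributions.
6. Record that development tolerates the measured reduction. Calling CD122 dispensable would require having removed it.
7. To pursue the requirement itself, first try CD4-Cre, repeating steps 2 to 4, or set up mixed knockout and wild-type marrow chimeras.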